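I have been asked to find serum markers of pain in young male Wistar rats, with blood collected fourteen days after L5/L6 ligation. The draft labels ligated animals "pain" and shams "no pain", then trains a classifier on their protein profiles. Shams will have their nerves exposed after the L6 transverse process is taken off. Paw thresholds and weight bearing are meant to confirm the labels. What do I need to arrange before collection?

Everything rests on that "no pain" label, and the planned tests cannot support it. In these rats, a sham can be hyperalgesic in the operated-side paw at two weeks while its threshold and weight bearing look normal. I could end up discarding a real marker because it rises in both groups. The picture isn't consistent across labs, so I need evidence from our animals.

I'll add naive rats of the same age and test everyone on one schedule, before surgery and at the endpoint. I'll film an ascending filament series that continues past threshold, keeping backs out of view, and have the coded clips graded from 0 for no response to 4 for licking or biting. From each score-force curve, I'll take the area beyond the preoperative threshold and above 1.2, then subtract baseline, keeping the sign.

Naive retest scatter will guide how much excess matters. Calling shams recovered on this measure requires high scores in ligated rats and a sham-minus-naive confidence interval entirely under that amount. I'm collecting serum from all three groups and changing the sham label to "surgical control".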